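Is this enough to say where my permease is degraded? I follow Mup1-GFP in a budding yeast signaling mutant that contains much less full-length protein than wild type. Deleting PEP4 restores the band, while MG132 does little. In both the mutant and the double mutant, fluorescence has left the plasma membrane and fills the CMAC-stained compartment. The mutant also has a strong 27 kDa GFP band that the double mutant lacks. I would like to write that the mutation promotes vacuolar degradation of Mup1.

Yes, you can write that. Rescue by PEP4 deletion is ambiguous when abundance is the only evidence, or when the recovered protein stays in the cytoplasm. The concern applies mainly to soluble proteins under nutrient control, because disabling vacuolar proteolysis might change the signals that destabilize them without their ever entering the organelle.

Your fluorescence fills the CMAC-stained compartment, which is the vacuolar lumen. You have therefore seen delivery, and the protein spared by the deletion is sitting where a direct substrate should be. The 27 kDa band agrees with this. Vacuolar proteases digest the permease and leave the resistant GFP behind, and that release stops without Pep4. This is the ordinary behavior of an endocytosed transporter.

Present the images beside the full blot, and quantify free GFP / (free GFP + full-length fusion) across independent cultures as usual. A suitable sentence is: "In the mutant, Mup1-GFP is delivered to the vacuole and degraded in a Pep4-dependent manner." You need no additional signaling experiments to support it.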